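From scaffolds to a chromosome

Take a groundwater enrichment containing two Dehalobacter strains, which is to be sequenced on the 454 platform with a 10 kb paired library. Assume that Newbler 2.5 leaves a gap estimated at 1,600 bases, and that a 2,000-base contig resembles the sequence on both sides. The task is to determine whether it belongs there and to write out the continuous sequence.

Judge the candidate by its local overlaps. In such assemblies a collapsed repeat often ends in sequence specific to one of its locations, so a demand for complete end agreement throws away correct bridges.

Align the nearest 1,000 bases of each flank with BLASTN, using identity above 95% and an E-value below 1e-10. Suppose contig bases 101 to 250 match the end of the left flank, the last 150 match the start of the right, and the first 100 disagree.

Search those 100 bases against the whole assembly. If they match the flank of another repeat copy, and reads anchored in the left flank do not support them, trim them and let that flank stand. Any other outcome calls for keeping both paths until long-insert pairs or PCR distinguish them.

Removing the tip and counting each overlap once adds 1,600 bases, as estimated. Simple concatenation would add 2,000, including 300 duplicated bases and 100 foreign ones.

Close the gap once pairs support both junctions. If clipped reads also support a direct join of the flanks, record a second version for the strain lacking the insertion.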